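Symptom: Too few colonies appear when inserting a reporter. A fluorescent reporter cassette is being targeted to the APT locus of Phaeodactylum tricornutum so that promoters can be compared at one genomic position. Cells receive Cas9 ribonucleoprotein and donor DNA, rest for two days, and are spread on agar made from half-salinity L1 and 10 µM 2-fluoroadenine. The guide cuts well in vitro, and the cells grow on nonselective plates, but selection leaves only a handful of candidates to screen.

Likely cause: The selection agar lacks adenine, so some successfully edited cells never become colonies.

Remedy: Before redesigning the donor, remake the plates with adenine at 5 mg/L (37 µM as free base), keeping 2-fluoroadenine at 10 µM. Retain the rest period, which lets leftover APT protein decline. Spread the entire transformation over a range of densities and incubate for at least two weeks.

Why this is missed: Inserting the cassette destroys the enzyme that salvages adenine, and the cells can build their own purines, so the supplement appears useless. Testing it on the parent strain also misleads, because this concentration is toxic to wild type. It nevertheless improves the recovery of APT-deficient cells markedly, without spoiling selection. The mechanism is unknown.

Verification: Support for the effect is narrow, and the dose has not been optimised. Plate equal portions of one transformation on the old and new agar, and compare verified edits per cell plated. A control lacking guide should give no growth on either. Confirm the reporter by junction PCR, because small disruptive mutations also confer resistance.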